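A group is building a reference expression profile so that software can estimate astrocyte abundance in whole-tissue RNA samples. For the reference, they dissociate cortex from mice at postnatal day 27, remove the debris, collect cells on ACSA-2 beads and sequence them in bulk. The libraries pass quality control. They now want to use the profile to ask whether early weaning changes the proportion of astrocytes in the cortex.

**Why might the estimates mislead?**

The reference may be only about 60% astrocytes and one-third O4-positive oligodendroglia, so changes in myelination could register as changes in astrocyte abundance.

**How should they rebuild it?**

They should apply anti-O4 beads first, keep the magnetic column's flow-through and washes, and only then label and select with ACSA-2.

**What improvement can they expect?**

Purity should approach 85%, with roughly one cell in twenty still O4-positive. Support for these values is limited, so they should stain depleted and undepleted halves of one suspension for both markers.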